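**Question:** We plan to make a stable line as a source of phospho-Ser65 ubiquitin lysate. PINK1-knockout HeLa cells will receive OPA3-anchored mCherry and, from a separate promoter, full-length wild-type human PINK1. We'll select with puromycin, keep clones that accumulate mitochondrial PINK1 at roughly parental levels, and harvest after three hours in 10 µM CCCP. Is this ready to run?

**Best answer:** You're choosing clones by abundance when you want activity, which misleads if a protein can accumulate while missing an activation step. PINK1 fixed directly to the outer membrane can do that, giving no detectable ubiquitin or Parkin phosphorylation even after depolarization, probably because it bypasses the TOM import complex. Reports are mixed, so check phosphorylation if you ever build such a fusion.

Your anchor, though, is on mCherry. The kinase keeps its own route through TOM and the helix beginning at Ile111 that activation requires, so depolarization should switch it on normally. Pick your clones and harvest as planned.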